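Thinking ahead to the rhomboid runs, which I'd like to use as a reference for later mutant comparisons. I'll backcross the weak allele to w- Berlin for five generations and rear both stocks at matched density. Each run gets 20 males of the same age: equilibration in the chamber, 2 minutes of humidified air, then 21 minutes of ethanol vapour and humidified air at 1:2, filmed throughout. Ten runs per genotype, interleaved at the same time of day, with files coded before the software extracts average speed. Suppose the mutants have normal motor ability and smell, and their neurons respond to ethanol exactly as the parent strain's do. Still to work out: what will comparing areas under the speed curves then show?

Let's sketch the curve first. We expect a low baseline in air, a brief startle when the flies smell ethanol, then sustained hyperactivity as the internal dose rises, perhaps tailing off as sedation begins. The area depends on motor ability, smell, the neuronal response and how much ethanol gets inside. We have supposed that the first three match, which leaves dose.

Could the mutants take up different amounts from the same vapour? Rhomboid acts in EGFR signalling during development, so altered body size or airways are conceivable, and identical neurons would behave differently at different doses. To matter, though, the shift must move the area beyond ordinary scatter between runs, which would probably take a dose change of roughly ten percent or more. We have a weak allele in flies that move normally, matched for age and rearing density, with a largely shared background. Nothing here points to a change in uptake or metabolism that large. Measuring ethanol in flies frozen during exposure would be a sensible follow-up if an unexpected gap appeared.

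We might also wonder about background left after backcrossing. Five generations leave roughly three percent of unlinked donor material, plus a stretch around rhomboid. But those variants would mainly act through movement, smell or neuronal sensitivity, which we have already set equal, so they have little room to change this prediction.

So we should expect overlapping speed curves and essentially equal areas, with a mutant-to-parent ratio near one and any gap within the variation among the ten runs per genotype. That makes a reasonable reference for later mutants, each run alongside its own w- Berlin controls. It would show that this weak allele has no detectable effect at this exposure, while leaving open what a stronger loss of rhomboid would do.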